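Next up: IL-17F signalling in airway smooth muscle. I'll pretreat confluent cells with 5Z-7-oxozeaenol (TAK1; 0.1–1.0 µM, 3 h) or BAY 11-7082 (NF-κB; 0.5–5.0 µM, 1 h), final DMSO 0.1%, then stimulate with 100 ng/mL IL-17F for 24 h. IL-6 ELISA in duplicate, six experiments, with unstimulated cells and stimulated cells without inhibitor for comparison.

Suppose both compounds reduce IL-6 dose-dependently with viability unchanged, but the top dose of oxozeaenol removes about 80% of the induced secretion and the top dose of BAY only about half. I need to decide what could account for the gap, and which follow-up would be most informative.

TAK1 feeds both NF-κB and the MAP kinases, which support IL-6 transcription and mRNA stability, whereas BAY mainly targets the NF-κB arm. DMSO at 0.1% is usually well tolerated and is identical across drugs and doses, so it cannot explain the dose dependence or the gap.

The likeliest explanation is a TAK1-dependent MAP kinase contribution, although 5 µM BAY may also inhibit NF-κB incompletely. I'll blot early phospho-IκBα, p65, p38, ERK and JNK under each top dose, then measure IL-6 with BAY plus a p38 or MEK inhibitor. Equal NF-κB suppression, with a combination approaching 80%, would support a second branch. More residual NF-κB activity under BAY would favour incomplete blockade.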